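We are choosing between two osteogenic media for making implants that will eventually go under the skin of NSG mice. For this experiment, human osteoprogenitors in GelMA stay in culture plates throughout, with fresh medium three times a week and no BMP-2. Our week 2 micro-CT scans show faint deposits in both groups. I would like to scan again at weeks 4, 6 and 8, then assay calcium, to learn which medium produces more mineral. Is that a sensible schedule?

Yes, keep your eight-week schedule. Late scans become a problem after such gels are placed under the skin without an osteoinductive factor, where their mineral can resorb from about week 5. Yours remain in plates, with regularly renewed osteogenic medium and no host tissue to resorb the deposits. Mineral ordinarily accumulates under those conditions, so later scans are useful.

Scan the same gels at each date in sterile holders, keeping the settings and threshold fixed and including a hydroxyapatite phantom. Multiply mineralized volume by mean mineral density to obtain each gel's mineral content. Plot those values over time and compare the media at week 8, treating independent cultures as your replicates.

Include cell-free gels in each medium, since calcium phosphate can precipitate without cells. At the end, use some gels for the calcium assay and others for viability and mineral staining.

This will tell you which medium yields more mineral in culture. When you move to mice, plan that timetable separately, according to whether the implants will receive BMP-2.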